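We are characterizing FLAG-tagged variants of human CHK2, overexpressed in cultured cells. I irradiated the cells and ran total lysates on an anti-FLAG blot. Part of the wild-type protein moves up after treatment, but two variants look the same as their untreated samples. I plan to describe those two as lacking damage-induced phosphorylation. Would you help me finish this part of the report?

Call them unresolved for now. A small phosphorylated fraction can escape a shift blot even when wild type shifts. Immunoprecipitate FLAG from untreated and irradiated lysates containing phosphatase inhibitors, then blot for phospho-T68 and FLAG. Yeast Chk1 work uses about 10 mg of protein, but check your required input with wild-type dilutions. A reproducible induced phospho-band is positive, however weak. Report "no detectable T68 phosphorylation" only if it is missing despite comparable recovery, a responding wild type, and no phospho-signal from T68A or empty vector. Other sites remain untested.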